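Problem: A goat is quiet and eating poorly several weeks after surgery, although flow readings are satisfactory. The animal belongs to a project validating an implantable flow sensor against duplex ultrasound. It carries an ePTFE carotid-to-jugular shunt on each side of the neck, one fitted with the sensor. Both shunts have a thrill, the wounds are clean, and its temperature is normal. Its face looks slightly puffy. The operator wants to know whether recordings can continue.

Action: Stop recording and call the veterinarian now. Dullness or head swelling is an emergency, as are head pressing, ataxia, blindness and seizures. Apply the humane endpoints without waiting for a shunt to close. Image both venous anastomoses and outflow veins if this does not delay care.

Likely cause: Both jugulars may have narrowed. Ordinary ePTFE can provoke this within about a month, impairing drainage enough to swell the brain. A thrill shows only that blood is passing through the shunt.

Confirmation: Published experience is limited and mixed, so verify the cause while the veterinarian considers alternatives. If the goat dies or is euthanized, examine its brain and section the anastomoses and veins for neointimal hyperplasia before blaming clot. Keep its shunts in any patency tally.

Prevention: Give future goats a single shunt and leave the opposite jugular intact, accepting that the grafted side may still stenose. Scan both veins weekly in the remaining animals. Narrowing on both sides calls for prompt veterinary assessment and closer observation, even without symptoms.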